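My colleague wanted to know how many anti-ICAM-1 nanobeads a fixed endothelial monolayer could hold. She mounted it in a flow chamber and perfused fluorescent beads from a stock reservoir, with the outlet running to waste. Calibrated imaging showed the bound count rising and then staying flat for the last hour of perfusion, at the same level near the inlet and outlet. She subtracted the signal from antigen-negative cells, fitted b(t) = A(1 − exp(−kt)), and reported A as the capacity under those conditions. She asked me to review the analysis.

The analysis is appropriate. A nanobead plateau deserves suspicion when cells sit in one batch of suspension. There, loading can stop at around half of capacity with most beads unbound, possibly because the few that bind well have been used up. The remedy in that setting is to replace the beads repeatedly until the count stops climbing.

Her outlet ran to waste, so the cells were receiving unused beads throughout. The signal stayed flat for an hour while those beads kept arriving, even at the inlet, where no upstream cells could have taken the best ones. Exhaustion of a reactive fraction cannot explain this plateau, and separate rounds of incubation would only repeat what the perfusion already did.

She has also accounted for nonspecific sticking with the antigen-negative cells. I would keep the fit, inspect the residuals as usual, and report A with its uncertainty across replicate chambers. The methods should state the bead concentration, flow rate and fixation, since the value applies to those conditions.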